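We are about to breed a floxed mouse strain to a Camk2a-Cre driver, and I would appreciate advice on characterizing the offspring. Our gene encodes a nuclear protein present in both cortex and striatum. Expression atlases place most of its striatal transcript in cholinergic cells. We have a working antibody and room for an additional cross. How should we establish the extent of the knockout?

The usual approach is to confirm cortical loss and presume that interneurons are untouched, which can miss most of a cell population's deletion. In the BAC Camk2a-iCre line, close to 80% of striatal cholinergic interneurons recombine. For a readily deleted gene distributed like yours, that means roughly 80–90% fewer positive striatal nuclei, even with the cells intact.

Identify your exact driver, then spend the extra cross on a Cre reporter. Stain for choline acetyltransferase (ChAT) and calculate r as double-labeled cells divided by all ChAT cells. This matters because existing evidence is slim and cannot be assumed to cover other Camk2a lines.

In controls, calculate f as cells containing both your protein and ChAT divided by all protein-positive cells. Predict a remaining fraction of 1 − f × r, provided residual protein is gone and other expressing cells keep the gene.

Then measure positive nuclei per square millimeter in matched knockout and Cre-negative sections, since your locus may behave differently from the reporter. Measure ChAT density alongside it to distinguish deletion in living neurons from possible cell loss.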